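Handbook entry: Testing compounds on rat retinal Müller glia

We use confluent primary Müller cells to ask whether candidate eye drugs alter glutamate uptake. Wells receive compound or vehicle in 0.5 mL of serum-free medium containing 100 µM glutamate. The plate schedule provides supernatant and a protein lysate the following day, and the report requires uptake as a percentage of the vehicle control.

Each well supplies just 50 nmol of glutamate to cells specialized in removing it. Glioblastoma monolayers with similar machinery can clear 100 µM in about 3 hours and go without for the remaining 21. Results vary between labs and may not transfer to Müller cells, so check the timing first.

1. Sample culture and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours, because the informative period may be brief.
2. Label rates from emptied wells as lower bounds. They reflect the dose supplied and can make an active compound look inert.
3. Fit the initial straight segment, corrected for cell-free change, since later points flatten the slope. Calculate nmol/hour/mg as fall (µM/hour) × 0.5 mL ÷ protein (mg).
4. Divide starting concentration by hourly fall to estimate when the sampling window closes.
5. Require several points well above detection and a slope that survives dropping the last, to exclude exhaustion. Otherwise, collect sooner or increase the volume.
6. Express these early rates relative to vehicle, because they preserve differences in speed.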